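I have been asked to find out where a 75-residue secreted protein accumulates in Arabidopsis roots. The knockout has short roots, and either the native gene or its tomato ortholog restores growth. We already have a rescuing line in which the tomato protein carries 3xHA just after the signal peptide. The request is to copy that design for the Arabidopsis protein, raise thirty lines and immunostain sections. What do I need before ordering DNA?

I need a plan that survives all thirty lines being useless. The two proteins do the same job, but their terminal packing, charge and processing may differ, so a tag that spares one could abolish the other's activity. Good staining would not reassure me, because an inactive fusion can still reach the right compartment.

I will therefore spread the effort across the requested fusion, a single HA version and a C-terminal version, while keeping the tagged tomato line going. For a few lines of each, I will measure root length beside wild type, the knockout and the untagged complement, and check secretion and size by blotting. If several lines secrete intact protein and stay short, that construct goes. Only rescuers get scaled up.

Should no Arabidopsis fusion work, I will stain the functional tomato fusion and call it a surrogate. Either way, I want the untagged Arabidopsis protein located independently, so I need an antibody for blotting root fractions, along with compartment markers and a cytosolic marker to reveal broken cells.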